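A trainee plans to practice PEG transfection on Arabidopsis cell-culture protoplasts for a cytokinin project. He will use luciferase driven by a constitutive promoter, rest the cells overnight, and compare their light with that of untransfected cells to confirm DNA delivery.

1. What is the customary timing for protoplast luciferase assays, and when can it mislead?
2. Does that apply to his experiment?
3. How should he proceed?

1. Reading the next day is customary, but it can hide induction. In such cells, the cytokinin reporter ARR5p::LUCm3 becomes brighter overnight while most of its response over background vanishes. That assay calls for luciferin at 6 hours and hormone at 7.

2. It does not apply. His luciferase is constitutive and serves only to confirm delivery, so there is no induction to lose.

3. He should keep the overnight rest, add luciferin in the morning, and take light clearly above the untransfected control as confirmation that transfection worked.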